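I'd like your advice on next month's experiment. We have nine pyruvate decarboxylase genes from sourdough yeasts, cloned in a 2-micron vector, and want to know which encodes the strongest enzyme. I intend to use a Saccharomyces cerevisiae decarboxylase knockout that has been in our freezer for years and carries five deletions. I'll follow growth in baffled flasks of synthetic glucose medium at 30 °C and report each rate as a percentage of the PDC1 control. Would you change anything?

I would test the freezer strain before putting all nine genes into it. A host like yours can restrict every rescued strain, PDC1 included, to roughly a third of normal speed. Enzymes with a 30-fold spread in activity would then all come out near 100% on your scale. A hidden background defect is the leading explanation, although trouble carrying the plasmid is also possible.

Here is the order I would work in.

1. Transform the knockout with empty vector, PDC1 and a decarboxylase you know to be weak but functional. Use the same vector and promoter throughout.

2. Obtain the true wild-type parent. This is the most important addition, because without it you cannot tell how complete the PDC1 rescue is.

3. Grow replicates of all four in your synthetic glucose medium, in the same flasks and at the same temperature as the planned screen. Fit exponential growth rates.

4. Divide the PDC1 rate by the parent's rate, and compare PDC1 with the weak enzyme. A ratio of about 0.7 or higher, with a clear lead over the weak enzyme, means you can screen. With a middling result, verify the order by activity assays. If the two rescues are indistinguishable, drop growth ranking in this strain. That outcome won't tell you which explanation is right.

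5. If the strain fails, measure pyruvate decarboxylase activity per milligram of protein in extracts. With only nine genes, that is what I would do.

6. If you must have a growth ranking and PDC1 is far behind the parent, use Cas9 to make the necessary deletions in a healthy parent, then repeat steps 1 to 4. Starting afresh has given a usable host, though other differences between strains may have helped, and nobody has shown it to be the best fix. If you can't afford that, try single integrated copies in the freezer strain and rerun the controls.

Whichever route you take, growth reflects activity only approximately, so name your winner after measuring activity and the product you care about.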